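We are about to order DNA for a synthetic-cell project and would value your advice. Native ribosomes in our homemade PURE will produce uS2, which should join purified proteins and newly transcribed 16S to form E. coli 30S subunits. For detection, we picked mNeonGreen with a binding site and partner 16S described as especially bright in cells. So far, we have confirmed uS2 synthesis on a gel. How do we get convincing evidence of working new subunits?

Order the reporter and a normal Shine–Dalgarno (SD) version first. Brightness in cells does not tell you whether native ribosomes ignore that site in PURE. Experience is mixed, with leak from undetectable to around a tenth of normal expression, enough to bury a weak assembly signal.

Translate both reporters with your native ribosomes, and divide candidate output by normal output to get the leak. Then test both with engineered subunits alone, alongside a blank lacking 16S. Engineered output divided by native output on the candidate gives discrimination. Choose on these two numbers.

Should the bright pair leak, try replacing the standard strong SD and the native anti-SD with their complements, keeping antiparallel pairing and start-codon spacing. With purified bS1 supplied, this can improve discrimination and lower leak to a background of roughly 2%, though you must confirm that locally. It does not matter that these subunits may also translate uS2.

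For assembly, leave uS2 its normal SD and start with 0.03 µM native 30S. Require background fluorescence when the 16S template is omitted, and compare reactions with and without the uS2 template.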